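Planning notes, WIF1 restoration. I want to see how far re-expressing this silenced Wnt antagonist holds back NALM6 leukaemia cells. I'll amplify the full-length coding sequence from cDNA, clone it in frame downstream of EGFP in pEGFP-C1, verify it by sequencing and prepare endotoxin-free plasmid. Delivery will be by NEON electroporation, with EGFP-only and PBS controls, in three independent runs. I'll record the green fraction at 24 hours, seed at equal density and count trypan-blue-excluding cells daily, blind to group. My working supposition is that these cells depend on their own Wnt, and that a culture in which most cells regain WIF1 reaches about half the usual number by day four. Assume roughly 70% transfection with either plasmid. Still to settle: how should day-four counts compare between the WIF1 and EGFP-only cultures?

Expect about the same day-four counts in both cultures, with no halving from this construct.

The difficulty is the tag's position. WIF1 must be secreted to bind extracellular Wnt, and secretion depends on its amino-terminal signal peptide. In pEGFP-C1, roughly 240 residues of EGFP precede that signal, so the fusion should largely miss the secretory pathway and remain inside the cell. Even 70% green cells would then supply little functional WIF1, and equal counts would say nothing about Wnt dependence.

Reclone as untagged WIF1 with IRES-EGFP, or put the tag at the carboxyl terminus. Confirm WIF1 in the medium by western blot before running the growth curves.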